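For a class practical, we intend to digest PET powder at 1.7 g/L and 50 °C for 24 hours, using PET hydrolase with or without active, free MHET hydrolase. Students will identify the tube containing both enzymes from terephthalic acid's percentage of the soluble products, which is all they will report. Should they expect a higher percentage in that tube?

You are reading a mixture early, when a helper may already be obstructing its partner without yet having much inhibition to relieve. With these enzymes, that can mean less PET broken down at one day and a gain only around two. Labs report differing outcomes, so check a time course if you ever want to make claims about conversion.

To mislead your students, though, the slowdown would have to affect a judgment about the amount digested. They are reporting composition alone, and the helper turns the intermediate MHET into terephthalic acid even when total release lags. Expect the higher percentage with both enzymes, and run the practical as written.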